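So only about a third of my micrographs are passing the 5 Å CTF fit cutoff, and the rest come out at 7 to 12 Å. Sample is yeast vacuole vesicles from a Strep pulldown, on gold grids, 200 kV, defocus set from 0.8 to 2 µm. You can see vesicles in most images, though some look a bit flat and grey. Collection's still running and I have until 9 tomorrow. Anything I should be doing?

Yes, spend half an hour on it now. My best bet is thick ice, which would explain both the flat, grey images and the poor fits. Plot CTF fit against ice thickness (or mean intensity), defocus and time, group it by square, and look at about ten failed power spectra.

If failures are darker and cluster by square, it's thickness. Drop those squares, tighten the hole intensity filter around the values that passed, and queue more squares like the good ones. Check that they still contain vesicles, since large ones favour thicker ice. Insert the energy filter slit at 10 to 20 eV if you have one.

If failures cluster at low defocus, there is too little signal to fit, which is common at 200 kV with no carbon in view. Move to about 1.5 to 2.5 µm, a sensible change tonight anyway. If measured defocus is far from what you requested, redo eucentric height and check autofocus, which can be unreliable on gold foil.

If you can see rings beyond the reported fit, the estimation is at fault. Check pixel size and voltage, widen the defocus search, and refit over about 30 to 5 Å using patch CTF or summed frame power spectra. Rings lost in one direction suggest drift, so lengthen the settling time and centre the beam on the hole. A sudden decline at one time calls for an alignment check.

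Collect 50 to 100 movies after the changes and check them before you leave. If every square is poor, swap to another grid while there's still time to set it up. Should thin areas also look washed out and bubble early, suspect leftover sucrose, Ficoll or glycerol, which needs a buffer exchange next prep. Poor contrast in thin ice without early bubbling may be free protein carried through the pulldown, so next time try running the eluate over a size-exclusion column and freezing the vesicles from the void peak.

With no better grid, keep running on the best squares, since a third of an overnight run is still useful. Don't delete the failures, as 7 to 8 Å fits are fine for morphology and initial classification.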